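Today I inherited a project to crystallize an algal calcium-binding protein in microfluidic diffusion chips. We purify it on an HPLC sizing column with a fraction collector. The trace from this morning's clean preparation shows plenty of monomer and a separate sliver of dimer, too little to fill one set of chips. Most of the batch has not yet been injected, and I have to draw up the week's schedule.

That sliver could become the main peak if exchange is slow. I'll screen half the batch after separating it today, and keep half concentrated at 4 °C. I'll measure the dimer's share of both peak areas daily for at least three days, then separate when it plateaus, or earlier if the protein deteriorates. Both pools go straight into matching chips. If they regenerate each other, I must load quickly and keep them apart, because perhaps only one crystallizes, and only while fresh. The evidence is thin, so I'll test both equally.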